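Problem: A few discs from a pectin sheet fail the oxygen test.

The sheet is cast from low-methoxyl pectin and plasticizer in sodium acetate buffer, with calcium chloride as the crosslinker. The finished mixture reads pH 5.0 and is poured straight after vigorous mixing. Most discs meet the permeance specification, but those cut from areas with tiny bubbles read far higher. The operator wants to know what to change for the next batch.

Calcium can bridge pectin chains only where their carboxyl groups are ionized. When calcium chloride drags a mixture to about pH 3.5, half are protonated, and equimolar propionate or acetate may improve the oxygen barrier, although reports are mixed. This buffered mixture reads 5.0, so about 97% are already ionized. Keep the chloride and treat the failures as likely pinholes. Degas the solution, pour gently and inspect the dried sheet against a light. Check that the next batch still casts near pH 5, then retest discs from across the sheet.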